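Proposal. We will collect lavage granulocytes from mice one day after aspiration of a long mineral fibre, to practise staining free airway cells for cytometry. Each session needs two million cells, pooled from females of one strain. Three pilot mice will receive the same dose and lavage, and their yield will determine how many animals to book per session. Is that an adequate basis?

Review. The estimate rests on cells that a wash happens to release. Such a harvest underrepresents the whole whenever much of the target stays put. After long mineral fibres, congested lung may retain granulocytes, and counts can make a severely inflammatory material seem mild.

That could well happen in your mice, but it causes an error only if the count stands for inflammation throughout the lung. You want the number of cells that arrive in the tube. Any retained cells are equally unavailable in the pilot and in the sessions.

Proceed as proposed. Multiply total lavage cells by the granulocyte fraction, and divide two million by the mean yield per mouse. Round up, allowing the usual margin for animal variation and staining losses.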